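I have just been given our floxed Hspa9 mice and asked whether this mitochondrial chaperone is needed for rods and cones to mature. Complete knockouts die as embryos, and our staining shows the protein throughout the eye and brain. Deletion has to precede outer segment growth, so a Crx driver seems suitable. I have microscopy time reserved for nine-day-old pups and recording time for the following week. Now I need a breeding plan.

A conditional phenotype reflects every tissue that loses a gene it needs. The 12-kb promoter Crx-Cre would remove my chaperone from pigment epithelium and parts of the brain as well, risking whorls and failing pups that I might blame on photoreceptors.

So I will breed with the 219-kb BAC-Crx-Cre, after verifying its identity and checking with tdTomato that it spares the epithelium. With that driver, layering and growth can stay normal even when outer segments never form. The precedent is only one gene pair, so I will score all three myself.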